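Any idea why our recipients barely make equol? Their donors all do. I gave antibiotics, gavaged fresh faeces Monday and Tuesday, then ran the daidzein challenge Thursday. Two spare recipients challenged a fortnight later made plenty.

You most likely challenged too early. Gavaged flora takes about a week to resemble the donor's, and Thursday was only two days after the last gavage. Equol producers are generally slow-growing, minority anaerobes that may need longer still. Your two spares suggest that the inoculum was fine and the activity caught up.

The quickest test is to rechallenge the original recipients two to three weeks after transfer, if you still have them. If they now make equol, you only need to change the schedule. For the next run, I'd do the following:

1. Stop antibiotics 48 to 72 hours before the first gavage. Carryover is the next likeliest contributor, since residual drug can knock back the incoming bacteria and delay establishment.
2. Give about 200 µl of fresh slurry at 100 mg/ml on two or three days. Prepare it in reduced PBS with 0.05% cysteine and dose within about fifteen minutes to limit oxygen exposure.
3. Keep recipients on the donors' diet while the flora settles. If donors eat soy-based chow and recipients don't, the producers may establish less well.
4. Challenge at three weeks, or two if time is tight. Put everyone on soy-free food for the preceding week and take a baseline sample, because ordinary chow supplies daidzein and can give substantial background equol.
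5. Include a couple of donors and some antibiotic-treated mice given vehicle, with the same dose and collection time. Most conventional mice make equol, so your spares could also have recovered their own producers, and the vehicle group tells you whether the transplant deserves the credit. Check engraftment by sequencing for donor taxa, since total 16S load recovers within days even without a transplant.

If you need an earlier challenge and have compatible female mice, cohouse each depleted recipient with an untreated donor instead. That can give donor-like flora in about a day, but pilot it with your colonies to check that equol follows.

Measure daidzein and dihydrodaidzein alongside equol, ideally in a 24-hour urine collection after enzymatic deconjugation. Plenty of either precursor with little equol points to incomplete bacterial conversion, whereas little of anything points to dosing or collection.

If some mice are still negative at three weeks, give another round of fresh gavages or add soiled donor bedding, then retest a fortnight later.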